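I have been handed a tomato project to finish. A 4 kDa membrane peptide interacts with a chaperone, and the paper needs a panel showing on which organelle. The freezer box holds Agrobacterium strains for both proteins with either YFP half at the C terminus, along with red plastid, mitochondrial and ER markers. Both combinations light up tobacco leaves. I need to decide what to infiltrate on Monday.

These signals form wherever two fusions end up together, and each tag has a say in where that is. My peptide is outweighed by both cYFP (9 kDa) and nYFP (18 kDa). Either could block delivery to one organelle while another still shines. I am tempted to use only the lighter tag, but size will not tell me which one interferes.

So Monday means six mixes, with both combinations against all three markers, plus negatives and single-color controls. I will use OD600 0.1 per strain and image live on Thursday. Over three experiments, I will keep the combinations separate, taking Pearson and thresholded Manders values from about ten regions with a Costes check.

Even agreement leaves the terminus and dose untested. I should start cloning N-terminal versions now, plan an OD series, and image each protein alone with intact YFP.

If an organelle comes and goes, I will show every configuration and try immunostaining the untagged peptide. I do not know how common such losses are, so I have to look.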